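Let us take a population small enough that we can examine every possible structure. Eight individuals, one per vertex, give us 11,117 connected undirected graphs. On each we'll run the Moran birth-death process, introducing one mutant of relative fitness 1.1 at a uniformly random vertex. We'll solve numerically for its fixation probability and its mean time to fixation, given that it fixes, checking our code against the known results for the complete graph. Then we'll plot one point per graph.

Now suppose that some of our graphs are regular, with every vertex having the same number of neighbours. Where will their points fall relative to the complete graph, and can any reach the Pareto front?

On a regular graph, every vertex is replaced at the same total rate in a neutral population, so the isothermal theorem applies. Each edge joining a mutant to a resident favours the mutant by the same factor, r, and the fixation probability is that of the complete graph: (1 − 1/r)/(1 − 1/r⁸), or about 0.170.

The times differ because only replacements across those edges change anything. In a sparser graph, mutants tend to form clusters, and more births simply replace like with like. The number of mutants follows the same random walk, but we wait longer between its moves. With four mutants, for example, 16 of the complete graph's 28 edges join unlike individuals, compared with only 2 of the cycle's 8.

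Might this picture be peculiar to our choice of 1.1? Changing r would move the points and could reorder some irregular graphs. However, the regular graphs tie in probability at every r, and the clustering that slows them comes from local reproduction, so our comparison does not depend on that choice.

We therefore expect the regular graphs to lie on a single line at a fixation probability of 0.170, with the complete graph at the fast end, the cycle at the slow end and the rest between them. The complete graph offers the same probability in less time, so none of the other regular graphs reaches the Pareto front.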